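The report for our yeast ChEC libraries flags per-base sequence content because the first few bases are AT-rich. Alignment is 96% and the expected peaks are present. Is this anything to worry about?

No, that is expected for ChEC. MNase prefers to cut next to A and T, and your reads begin at those cuts, so the first few bases trip a check that assumes random fragmentation.

With 96% alignment and the expected peaks, carry on with the analysis. Trim adapters as usual, but keep those first bases, because they mark the cleavage positions. Your free MNase control shares the same preference, so use it as the background when calling peaks.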